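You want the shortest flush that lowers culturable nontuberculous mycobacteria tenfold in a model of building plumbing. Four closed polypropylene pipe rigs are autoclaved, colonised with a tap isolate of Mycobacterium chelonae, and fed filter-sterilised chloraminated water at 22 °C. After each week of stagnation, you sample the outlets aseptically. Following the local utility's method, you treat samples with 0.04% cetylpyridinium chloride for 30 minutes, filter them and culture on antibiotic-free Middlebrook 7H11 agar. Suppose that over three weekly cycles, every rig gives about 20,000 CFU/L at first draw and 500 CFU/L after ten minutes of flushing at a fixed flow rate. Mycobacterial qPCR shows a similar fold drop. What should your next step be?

Going from 20,000 to 500 CFU/L is a fortyfold drop, and you only need to reach 2,000. Ten minutes is therefore enough, but two time points cannot tell us when the line was crossed.

Think about what happens when the tap opens. Cells that accumulated over a week are pushed out, while the biofilm sheds replacements. Growth takes hours, so it cannot compete during a flush. If your pipe were ten metres long with a 15 millimetre bore, it would hold nearly two litres, and a flow of two litres a minute would replace that in about a minute. I would expect a steep fall over the first few pipe volumes, followed by a tail sustained by shedding. A single exponential through your two points gives about six minutes, which could be much too long.

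Could the disinfectant step be misleading us? Cetylpyridinium chloride can kill a substantial share of M. chelonae, and these rigs should have no competitors to suppress. However, losing the same fraction from every sample leaves the ratio intact. To manufacture the drop, it would have to kill flushed cells much more readily than stagnant ones, and then qPCR, which does not depend on survival, should show a smaller decline. It shows a similar one. Absolute counts may be low, but that is no reason to rebuild the method.

The same agreement argues against fresh chloramine merely making cells unculturable. Progressive depletion of the biofilm also looks unimportant, since every rig returns to the same starting count each week.

Your next step is to run a finer flushing time course, keeping the flow, stagnation and culture method unchanged. Collect small samples at first draw, at roughly half, one, two, three and five pipe volumes, and at intervals out to ten minutes. Choose the earliest time at which every rig falls below a tenth of its first draw and stays there, then confirm it in another weekly cycle. I am confident in this step, and fairly confident the answer will be well under ten minutes.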